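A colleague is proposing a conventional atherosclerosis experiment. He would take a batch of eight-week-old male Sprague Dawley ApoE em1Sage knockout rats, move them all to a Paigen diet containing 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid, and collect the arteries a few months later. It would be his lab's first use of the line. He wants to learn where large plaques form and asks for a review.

Pairing a lipid-clearance defect with a rich diet sounds like a dependable route to plaque, but this recipe kills young males of this line suddenly, within about two weeks. He could lose every rat long before collection. Results differ between labs, and with no records of his own, he needs to check survival before committing the batch.

He should give the diet to three or four of the knockouts for at least four weeks, keeping matched rats on normal diet. Breathing and activity need checking twice daily under approved humane endpoints, although death can come unannounced.

Any death or distress means withdrawing the diet, euthanizing animals at their endpoints and necropsying casualties promptly. He could then try a 15% fat Paigen diet, which would have to pass the same test. Normal diet avoids these deaths, but its mild aortic root lesions would not answer his question.

My recommendation is to approve only the pilot now. If every rat stays well, he should start the full experiment with normal-diet controls and continued monitoring for later losses.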